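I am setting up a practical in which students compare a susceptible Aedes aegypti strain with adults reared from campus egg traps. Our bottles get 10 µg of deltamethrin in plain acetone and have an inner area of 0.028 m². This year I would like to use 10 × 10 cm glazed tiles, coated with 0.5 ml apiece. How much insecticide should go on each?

Most people would match the dose per square metre, and here that is right. Large potency losses on tiles arise with compounds needing the adjuvant MERO, such as clothianidin. Your deltamethrin is in plain acetone, so it should transfer approximately by area.

Your bottles carry 0.357 mg/m². Each 0.01 m² tile therefore needs 3.57 µg, delivered as 0.5 ml at 7.14 µg/ml. Keep timings consistent, include acetone blanks and a standard bottle, and check that the susceptible strain dies. Any formal resistance claim still needs standard assays.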